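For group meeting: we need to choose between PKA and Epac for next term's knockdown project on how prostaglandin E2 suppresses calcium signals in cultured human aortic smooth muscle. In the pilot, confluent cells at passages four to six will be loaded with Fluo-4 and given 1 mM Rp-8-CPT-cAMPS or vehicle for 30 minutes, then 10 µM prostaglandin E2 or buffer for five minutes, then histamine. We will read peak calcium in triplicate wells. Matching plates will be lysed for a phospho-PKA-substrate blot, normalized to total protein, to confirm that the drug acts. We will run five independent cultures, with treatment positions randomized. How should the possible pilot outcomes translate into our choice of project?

We are tempted to say that restored calcium means PKA and continued suppression means Epac, but the second half is unsafe. Rp-8-CPT-cAMPS competes with cAMP, and 10 µM prostaglandin E2 probably generates far more cAMP than suppression requires. We could inhibit much of the PKA and still leave enough active to give the full effect, then spend a term knocking down the wrong protein.

Would the blot warn us? Not reliably, since it pools abundant substrates across the cell. Those bands could fade while the few targets controlling calcium release, perhaps close to where cAMP is made, stay phosphorylated. Adding more inhibitor is unattractive when we are already at 1 mM. Lowering the agonist helps more, because partial PKA inhibition should make prostaglandin E2 less potent even if its maximum effect survives.

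Could a rescue mislead us too? The drug might alter dye loading or the histamine response, but our inhibitor-plus-buffer wells let us calculate suppression against the proper baseline. Randomization and five cultures cover position and culture effects. Some action on Epac is possible at this dose, although rescue with reduced phosphorylation would make PKA the better bet, and the knockdown itself will test specificity.

So we should replace the single dose with a prostaglandin E2 series, roughly 0.1 nM to 10 µM, with and without inhibitor, and run the matching blots near the half-maximal dose and at the top. A reproducible rightward shift or weakened suppression, with reduced phosphorylation, sends us to PKA even if nothing changes at 10 µM. Overlapping curves despite a clear block of stimulated phosphorylation make Epac our provisional choice, though only by exclusion. If neither curves nor blots move, the inhibitor has not worked and the pilot favors neither project.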